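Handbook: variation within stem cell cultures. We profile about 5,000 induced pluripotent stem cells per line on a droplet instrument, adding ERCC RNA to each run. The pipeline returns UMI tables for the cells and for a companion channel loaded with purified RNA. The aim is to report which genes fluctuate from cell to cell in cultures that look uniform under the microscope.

A hurried report based on fitting variance = μ + φμ² would miss abundant variable genes. At a mean count μ of ten, an unwarranted φ of 0.1 doubles the baseline.

1. Delete the ERCC rows first. Spike-ins can fluctuate much more than endogenous RNA, so they provide no reliable noise floor.
2. Recompute the total N for each of the n cells, and convert gene counts k to unlogged fractions X = k/N. This keeps depth from masquerading as dispersion.
3. Compute M = Σk/ΣN and V = ΣN(X − M)²/(n − 1).
4. Adopt the Poisson expectation, V = M. Do not refit to the cells, because even uniform-looking cultures vary biologically.
5. Simulate Poisson(NM) counts repeatedly to find a V/M cutoff that controls false discoveries. Check that abundant hits also exceed 1 + 0.01μ, since slight residual noise is possible.
6. Plot V against M for the purified RNA on logarithmic axes. Its endogenous genes should follow the identity line. This matters because the supporting controls are few and other labs' experience is mixed.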